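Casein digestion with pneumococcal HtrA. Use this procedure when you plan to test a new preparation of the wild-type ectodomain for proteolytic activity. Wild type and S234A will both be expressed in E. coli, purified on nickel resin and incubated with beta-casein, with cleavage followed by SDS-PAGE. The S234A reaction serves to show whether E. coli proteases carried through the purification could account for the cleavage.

The mutant's only job here is to be catalytically dead. It causes trouble when used to infer how the wild type assembles, because it forms hexamers as well as monomers while the wild-type ectodomain is monomeric. This assay draws no conclusion about assembly, so the usual control is sound and needs no sizing run.

1. Purify both proteins identically, using separate resin. This gives comparable host contaminants without carrying active HtrA into the control.
2. Add equal masses of each to casein in the same buffer, so that the reactions are directly comparable.
3. Include casein alone, to reveal any breakdown in the substrate stock.
4. Incubate the tubes together and sample over an extended time course, because the wild type has low activity in vitro.
5. Run the samples on one gel, so that you can compare loss of the intact casein band.

If the mutant preparation also digests casein, purify further and repeat. If only the wild type does, attribute the cleavage to HtrA.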